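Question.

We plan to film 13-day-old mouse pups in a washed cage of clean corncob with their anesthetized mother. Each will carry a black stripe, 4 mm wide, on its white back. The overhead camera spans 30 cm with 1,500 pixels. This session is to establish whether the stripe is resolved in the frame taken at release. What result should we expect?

Model answer.

The cage lacks a familiar background cue, and such omissions can conceal an ability that depends on that cue. On clean bedding, most pups this age may freeze, probably because the surroundings are strange, and their mother's scent doesn't suffice. Approach tests therefore use about 30 cc of soiled home bedding per 100 cc of clean.

For freezing to mislead us, however, the measurement must depend on the pup going somewhere. This one is complete at release, and the stripe is equally wide whether the pup subsequently walks or stays still. The camera provides five pixels per millimetre, so expect a clearly resolved stripe about 20 pixels across. Focus at pup height and proceed with clean corncob.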